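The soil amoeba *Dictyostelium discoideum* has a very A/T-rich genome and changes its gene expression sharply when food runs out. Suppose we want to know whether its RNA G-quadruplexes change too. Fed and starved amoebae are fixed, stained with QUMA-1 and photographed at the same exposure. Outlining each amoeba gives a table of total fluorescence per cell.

Most people would first compare these totals as RNA signal. However, QUMA-1's RNA selectivity in human cells may not transfer. In fixed *Plasmodium falciparum*, also A/T-rich, limited evidence suggests that much staining is nuclear and DNase-sensitive, with only some RNase-sensitive, so totals overstate RNA. Check whether your amoebae behave likewise. Before staining, incubate parallel permeabilised samples with DNase, RNases A and T1, or buffer for one hour at 37°C, confirming DNA loss with DAPI. Compare fed and starved cells using only RNase-sensitive, DNase-resistant fluorescence, and call it candidate RNA quadruplex signal.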